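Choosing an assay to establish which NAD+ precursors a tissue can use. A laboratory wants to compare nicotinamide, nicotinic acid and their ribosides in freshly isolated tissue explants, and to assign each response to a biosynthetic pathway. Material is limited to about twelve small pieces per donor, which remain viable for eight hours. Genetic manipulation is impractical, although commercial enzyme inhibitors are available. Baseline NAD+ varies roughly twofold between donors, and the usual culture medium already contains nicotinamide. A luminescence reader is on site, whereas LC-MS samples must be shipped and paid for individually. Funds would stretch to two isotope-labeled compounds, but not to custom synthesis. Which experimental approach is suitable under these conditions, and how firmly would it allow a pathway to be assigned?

The best fit is a luminescent NAD+ cycling assay, run with and without the NAMPT inhibitor FK866, followed by a small isotope experiment. This supports fairly firm assignments for nicotinamide and nicotinic acid, but only provisional ones for the ribosides.

1. Use nicotinamide-free medium without serum, which supplies precursors and degrades ribosides. Oxygenated Krebs buffer with glucose and glutamine also works. Glutamine is needed for NAD synthetase, the usual final step from either acid precursor.

2. Allocate ten pieces to no precursor and the four precursors, each with and without 100 nM FK866. Start with 100 µM precursor, added 30 minutes after the inhibitor, and incubate for six hours.

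3. Give the last two pieces nicotinic acid or its riboside, plus FK866 and the NAPRT inhibitor 2-hydroxynicotinic acid at about 1 mM.

4. Rinse, snap-freeze and extract, using the kit's acid treatment to remove NADH. Normalize to protein and compare within each of about six donors, so that baseline differences largely cancel.

5. In three further donors, trace labeled nicotinamide and nicotinic acid separately, each with and without its inhibitor. With unlabeled controls, this requires fifteen LC-MS samples.

Incorporation blocked by the matching inhibitor is strong evidence for NAMPT and somewhat weaker evidence for NAPRT, whose inhibitor is less potent and selective. Finding labeled NAAD strengthens the latter assignment.

A nicotinamide riboside response that survives FK866 suggests the riboside kinase route, whereas its loss suggests prior cleavage to nicotinamide. The same reasoning applies to nicotinic acid riboside under NAPRT inhibition, provided the nicotinic acid response was blocked. Neither result distinguishes NRK1 from NRK2. In tissue rich in BST1, such as small intestine, that enzyme may also swap the base of nicotinic acid riboside for endogenous nicotinamide, bypassing NAD synthetase and shedding any ring label. This is probably minor unless the riboside accumulates, but if labeled nicotinic acid raises total NAD+ with little incorporation, check those extracts for increases in labeled nicotinic acid riboside and unlabeled nicotinamide riboside.

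Spend the first donor on replicate pieces at zero and six hours, with and without FK866. If depletion is smaller than the scatter between pieces, make tracing the main assay, since a tissue can use a precursor without enlarging its NAD+ pool. Unlabeled ribosides can then be tested indirectly by how much they reduce tracer incorporation.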